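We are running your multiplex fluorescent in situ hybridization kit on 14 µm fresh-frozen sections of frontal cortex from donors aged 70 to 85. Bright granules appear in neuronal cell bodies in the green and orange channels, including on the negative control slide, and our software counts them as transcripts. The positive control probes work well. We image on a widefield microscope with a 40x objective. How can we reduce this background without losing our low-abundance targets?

This is almost certainly lipofuscin, an autofluorescent pigment that accumulates in aging neurons. Its presence on the negative control, alongside good positive controls, suggests the assay itself is working. The best fix is to move your low-abundance targets to far red and add a lipofuscin quencher. To confirm, image a section with no probes or fluorophores: lipofuscin appears as the same clustered granules in several channels. If that section is clean, suspect nonspecific amplification and check washes, section drying and fluorophore concentration.

Try TrueBlack after the final detection wash, diluted to 1X in 70% ethanol, for about 30 seconds. Rinse well in PBS, avoid detergents afterward, and use a compatible aqueous mountant. Quenching can dim real signal and add some far-red background, so first compare treated and untreated adjacent sections using your weakest target and both controls. If you lose too many dots, shorten the treatment or try TrueBlack Plus, which works in PBS and gives less far-red background. Sudan Black B is cheaper, but its far-red fluorescence makes it a poor choice here.

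Lipofuscin is usually weaker in far red, so put the rarest target there, at around 650 to 690 nm, and reserve green for an abundant marker. If you can, leave one channel free of probe and use it to mask autofluorescence. Otherwise, have the software reject objects that coincide in green and orange and are larger than single transcript dots. Avoid simply raising the intensity threshold, since the granules often outshine real signal. Collecting z-stacks at about 0.5 µm steps and deconvolving helps separate dots from nearby pigment.

Set your counting rules on a negative control from each donor, aiming for less than one dot per ten cells. Record the masked area per cell too, because heavily pigmented neurons will be undercounted. If quenching costs too much signal, try photobleaching with a bright LED in the cold before hybridization, checking RNA preservation with the positive control.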